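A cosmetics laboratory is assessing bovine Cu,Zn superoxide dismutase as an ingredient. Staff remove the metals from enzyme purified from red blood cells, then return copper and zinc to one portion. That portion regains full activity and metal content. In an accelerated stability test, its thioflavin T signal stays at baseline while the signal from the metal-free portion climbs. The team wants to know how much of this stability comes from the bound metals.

Full activity and metal content can coexist with cysteines irreversibly oxidized during copper addition.

Question 1: Why is the comparison insufficient?

Answer: The bovine enzyme has a free cysteine, so the portions may differ covalently too. That could exaggerate protection, although the evidence tying oxidation to blocked aggregation is correlational and needs checking for this enzyme.

Question 2: How would you detect the change?

Answer: Treat original, metal-free and reloaded enzyme at 0.5 mg/ml with fresh 3 mM maleimide-PEG (5 kDa) in 1% SDS at pH 7 and 37 °C for three hours. Less shifted protein on SDS-PAGE than in the original indicates lost thiols. Follow up with intact mass (+32 or +48 Da) and relabeling after adding and removing reductant.

Question 3: What would justify crediting the metals?

Answer: Test reloaded enzyme under conditions that aggregate the original, and strip it again. Preserved thiols and inhibition that disappears on stripping support metal binding. Otherwise, compare the original with metal-free enzyme and state its measured metal occupancy.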